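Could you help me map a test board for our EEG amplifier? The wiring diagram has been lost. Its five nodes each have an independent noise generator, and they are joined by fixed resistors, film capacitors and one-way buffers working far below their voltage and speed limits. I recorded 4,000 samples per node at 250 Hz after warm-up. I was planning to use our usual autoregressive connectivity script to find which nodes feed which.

Your script is a good fit. Autoregressive measures can produce widespread false links when some couplings are nonlinear, as they would be with rectifiers or clipping amplifiers. Your components are operating linearly and your inputs are random, so that cause is absent. Go ahead with partial directed coherence (PDC).

First, fit one multivariate autoregressive model to all five nodes, taking the order that minimises the Bayesian information criterion.

Next, use the coefficient matrices A_m to calculate A(f) = I − Σ_m A_m exp(−2πifm/250), where I is the identity matrix. The PDC from node j to node i is |A_ij(f)|²/Σ_k|A_kj(f)|². Inspect it across frequency, because the capacitors may make some paths pass only part of the spectrum.

Finally, generate at least 100 surrogates, randomising each channel's phases independently. Refit each one and retain the links that exceed your chosen significance threshold.

Published performance for these measures is uneven, so verify the script on a simulated circuit with the same record length. Connections you left out should appear no more often than roughly your significance level.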